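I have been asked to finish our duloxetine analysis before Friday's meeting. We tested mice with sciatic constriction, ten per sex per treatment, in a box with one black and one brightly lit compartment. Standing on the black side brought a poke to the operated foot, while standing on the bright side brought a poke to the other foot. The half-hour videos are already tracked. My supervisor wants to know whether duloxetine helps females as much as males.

Confirm that vehicle males and vehicle females each learned to escape before comparing drug responses. One protocol can succeed in males and fail in females without session averages revealing it. My measure will be percent time on the bright side in minutes 25–30 minus that in minutes 0–5. For each control group, I want a convincingly positive mean, considering its confidence interval, with most animals rising. Should females stay flat, I cannot tell whether duloxetine helps them. I would report them separately as inconclusive, since pooling would roughly halve any male effect.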